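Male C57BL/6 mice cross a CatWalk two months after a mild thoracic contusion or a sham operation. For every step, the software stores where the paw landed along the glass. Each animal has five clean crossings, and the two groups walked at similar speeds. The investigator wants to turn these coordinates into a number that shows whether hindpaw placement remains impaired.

A normally walking mouse sets each hindpaw near the preceding forepaw print on that side. Poor hindlimb control widens the gap. Therefore, measuring along the direction of travel, print position = forepaw coordinate − hindpaw coordinate.

An injured animal's gap combines baseline and injury, so subtracting the sham mean estimates the injury's contribution. This can fail in A/J mice, whose already abnormal placement masks mild damage and makes paw-support patterns preferable. These animals are C57BL/6, so ordinary print position is suitable. Average within each mouse and compare the groups with a two-sided test.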